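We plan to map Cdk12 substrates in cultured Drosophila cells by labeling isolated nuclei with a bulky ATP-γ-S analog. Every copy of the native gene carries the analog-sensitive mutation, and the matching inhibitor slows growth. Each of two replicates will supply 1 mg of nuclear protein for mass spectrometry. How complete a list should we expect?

You needn't fear competition from leftover wild-type Cdk12, since all copies are edited.

However, your evidence concerns taking an activity away, and your measurement depends on accumulating its product. A little enzyme can be essential for growth yet mark too few molecules to identify. Mammalian CDK12-AS can behave this way in nuclei, probably owing to low abundance or sites that are already occupied. For fly cells that is only a suspicion, but if it holds, your list will be short and may omit familiar substrates.

Don't take the growth response as proof of sufficient labeling. Run a pilot, blot alkylated aliquots for thiophosphate ester beside wild-type nuclei, and see whether mass spectrometry recovers known substrates such as polymerase II. If it does, and the specific signal is strong, carry on. Otherwise, express extra tagged Cdk12-AS in the edited cells, confirm the increase by immunoblot, and check by immunoprecipitation that it binds fly cyclin K. Look for a clear rise in specific labeling before committing the full preparations.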